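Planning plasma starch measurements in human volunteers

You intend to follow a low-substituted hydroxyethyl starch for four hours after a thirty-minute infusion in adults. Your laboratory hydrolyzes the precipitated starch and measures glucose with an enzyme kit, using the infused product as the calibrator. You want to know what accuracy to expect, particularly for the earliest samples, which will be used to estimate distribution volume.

Allow for low readings from the very first post-infusion sample, which would inflate the estimated volume. The kit detects only unsubstituted glucose. In pigs, it can read about a fifth under a total-glucose assay as infusion ends, probably because lightly substituted starch is cleared first. The size and timing are not established in people, so treat this as a risk and do not borrow that figure as a correction.

Default to a validated assay that is insensitive to substitution. On chemical grounds, o-toluidine is a suitable candidate. Boil 0.5 ml hydrolysate with 5 ml of the 0.6 M reagent in acetic acid for 20 minutes, cool, and measure absorbance at 405 nm.

If you would rather keep the kit, run both assays on pre-dose, end-of-infusion and final samples from a few volunteers. Include cold plasma spikes over the same range, processed at once. These are your agreement controls, a role that no post-infusion sample can fill.

High blanks or divergent spikes call for fixing interference or calibration. Keep the kit only if the assays agree within your tolerance across the sampling window. If they separate only after infusion, use total glucose throughout.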